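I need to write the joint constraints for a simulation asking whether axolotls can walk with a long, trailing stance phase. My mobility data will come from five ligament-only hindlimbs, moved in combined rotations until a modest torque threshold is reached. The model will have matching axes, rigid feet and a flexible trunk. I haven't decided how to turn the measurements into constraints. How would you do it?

Notice that your answer will be decided at the edge of the data, which is where a small sample says least. Another individual, or a firmer push, can move an observed extreme. Once that extreme is coded as a constraint, a simulation will return it as though it were a discovery.

A trailing stance depends on hip extension. If you fix that at the cadaver mean, or even the maximum, you may report that axolotls can't do something that only your constraint forbids.

A few dissected limbs don't set the ceiling for living ones. A salamander's normal walk can take the hip some 20° past the cadaver extension maximum, and individuals can differ by 40° or more after dissection. Those figures come from very limited data, with the cause undetermined, so don't copy them into your model.

Treat the constraints as uncertain inputs. List every limb's endpoints, along with the other two rotations at each. Run once with the pooled measured limits, and again with limits widened on the scale of your between-specimen differences, keeping the joint seated and the bones apart. Publish both results. If the trailing stance appears only after widening, say that the cadavers cannot exclude it, and test it against bone poses recorded from walking axolotls, ideally by biplanar X-ray video.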